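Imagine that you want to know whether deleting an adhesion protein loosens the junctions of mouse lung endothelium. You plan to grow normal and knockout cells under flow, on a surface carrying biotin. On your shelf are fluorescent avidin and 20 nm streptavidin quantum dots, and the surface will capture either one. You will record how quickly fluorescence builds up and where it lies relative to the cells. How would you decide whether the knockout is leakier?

Base your answer on the avidin. You may be tempted to argue that if something as big as a dot accumulates, the gaps must be huge. Yet in rat microvascular endothelium at rest, dots show around four times the apparent permeability of avidin. We know that for one cell type and one formulation, so in mouse lung it is something to watch for.

Here is a procedure that works, with no claim that it is the best. Start without cells, and confirm linear fluorescence and spare binding sites. Next, perfuse each tracer separately over each genotype, at 0.09 micromolar in Ringer's with one percent albumin. Record the luminal intensity. Every two minutes for twenty minutes, flush briefly with tracer-free solution and image the surface. Divide the accumulation slope by luminal intensity, then multiply by the channel's volume-to-wall-area ratio. Finally, add ten nanomolar platelet-activating factor and overlay the deposits on cell outlines. In stimulated rat cells, avidin follows junctions while dots spread over cell bodies.

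Why do the dots read so high? They may pass through the cells and bypass the junctions. They may also just stick, or enter and stay. The images fit all of these, and the matter is unsettled.

Does that change your plan? Only if you also want to claim that dots cross. Then you perfuse an unstimulated monolayer with dots, flush with excess free biotin, and image. Lift the cells intact without protease and image again, subtracting dot-free background. Stain to confirm that membranes are gone and the coating remains, and check that dots on a cell-free biotinylated channel survive the same treatment. Count only what stays where cells lay. That supports crossing, though it cannot tell you the route.

For today's question, report dots separately as apparent permeability, and call the knockout leakier if avidin builds up faster along its cell borders.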